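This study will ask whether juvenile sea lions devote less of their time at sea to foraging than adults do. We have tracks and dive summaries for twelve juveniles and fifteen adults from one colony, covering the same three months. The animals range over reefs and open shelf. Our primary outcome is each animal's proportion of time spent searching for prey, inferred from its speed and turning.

Before comparing ages, we will fit two hidden Markov models, each pooled across animals. One will contain search and transit, and the other focused search, broad search and transit. A lone search state can lose wide-ranging search to transit unevenly among individuals, making an age difference in scale resemble one in effort. We will adopt three states only if decoded maps show coherent broad search and transit confined to rapid, directed travel. BIC will be advisory. We will report individual focused, broad and total search as putative foraging, and test the age contrast under both models.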